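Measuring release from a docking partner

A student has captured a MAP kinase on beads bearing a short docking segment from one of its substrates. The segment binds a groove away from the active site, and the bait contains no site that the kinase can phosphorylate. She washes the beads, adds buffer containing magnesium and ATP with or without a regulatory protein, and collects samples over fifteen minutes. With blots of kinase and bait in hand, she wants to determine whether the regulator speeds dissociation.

The first question in any such assay is whether washing has removed something that controls release. This can happen when a kinase stalls partway through phosphorylating its partner, as aPKC appears to do on Lgl. If ADP departure is the slow, regulated step, an emptied pocket lets ATP bypass it, and the complex must be reloaded with Mg-ADP before regulators are compared.

Here the bait cannot be phosphorylated. The complex is held by docking and has no stalled product state to restore, so the student can analyze her samples as collected.

She divides each kinase signal by its bait signal and normalizes to time zero. She then fits F(t) = P + (1 − P)exp(−kt), where P is the fraction that stays bound and k is the rate constant. The initial release rate is k(1 − P), although an early slope serves better for shallow curves. A reproducibly higher rate with the regulator than in the matched buffer shows that it promotes net release from the docking segment.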